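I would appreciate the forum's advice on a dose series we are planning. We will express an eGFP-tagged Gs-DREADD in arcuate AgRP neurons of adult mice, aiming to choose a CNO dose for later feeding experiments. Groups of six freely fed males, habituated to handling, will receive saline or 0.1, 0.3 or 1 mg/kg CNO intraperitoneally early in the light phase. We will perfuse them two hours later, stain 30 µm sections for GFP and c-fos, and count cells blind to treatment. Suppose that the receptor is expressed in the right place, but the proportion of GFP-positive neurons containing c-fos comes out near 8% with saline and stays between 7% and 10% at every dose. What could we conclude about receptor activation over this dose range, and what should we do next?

The tempting reading is that CNO failed to activate the receptor at any dose. However, c-fos lies several steps downstream, so other explanations for a flat result need weighing.

A ceiling is implausible with only 8% of cells positive after saline. Two hours is a suitable interval for c-fos protein, habituation and blind counting limit stress and bias, and misplaced expression is excluded by the premise. Six mice per group could miss a small shift, but hardly widespread recruitment. Weak staining remains possible, since a few positive cells do not establish sensitivity, as does inactive CNO.

The more important gap is between Gs signalling and c-fos. This receptor raises cAMP and activates PKA, which can induce c-fos through CREB, but need not do so detectably without strong firing and calcium entry. In fed mice, AgRP neurons are relatively quiet, so the receptor might alter excitability or peptide release, and thereby feeding, while c-fos stays flat. Nothing in the design separates that possibility from an inactive receptor. Raising the dose until c-fos appears could therefore overshoot a useful dose and add off-target effects from conversion to clozapine.

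The defensible conclusion is that 0.1 to 1 mg/kg produced no detectable increase in c-fos at two hours, leaving receptor activation undetermined. Confidence in that reading is high, whereas whether these doses will stimulate feeding is uncertain.

The next step should be to choose the dose by food intake itself. Give saline and the same three doses of fresh CNO in counterbalanced order, several days apart, measure intake over the first hours and at 24 hours, and take the lowest dose with a reliable effect. Include mice lacking the DREADD to control for CNO itself, and stain sections from fasted mice alongside the existing tissue to check c-fos detection.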